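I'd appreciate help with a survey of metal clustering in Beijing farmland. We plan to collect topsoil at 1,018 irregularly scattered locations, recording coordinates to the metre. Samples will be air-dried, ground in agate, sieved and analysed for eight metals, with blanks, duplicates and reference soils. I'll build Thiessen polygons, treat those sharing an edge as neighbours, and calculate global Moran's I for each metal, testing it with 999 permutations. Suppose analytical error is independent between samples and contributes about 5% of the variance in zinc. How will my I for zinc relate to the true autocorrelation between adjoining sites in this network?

Think first about what the zinc experiences. It leaves the field held in minerals or bound to clays, oxides and organic matter. While the soil waits in its bag and dries, some zinc may change binding sites, but it neither evaporates nor drains away. Agate grinding adds essentially none, and consistent sieving defines the same soil fraction throughout. The total reaching the instrument should still represent its site.

Your neighbour rule could matter if many polygons touched only at corners, as they do on a square grid. For Thiessen polygons, that requires four or more sites lying exactly on one otherwise empty circle. With irregular locations recorded to the metre and typically kilometres apart, this will almost never happen. Edge-only and edge-or-corner rules will give virtually the same network of roughly 3,000 links, and an odd extra link would barely move I.

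That leaves analytical error. Moran's I is essentially the covariance between neighbours divided by the overall variance. Independent error adds nothing to the expected covariance but enlarges the variance, shrinking I by the error's share of the total.

Your zinc I should therefore be about 95% of the true value for adjoining sites in this network, so a true 0.40 would read about 0.38, give or take a little chance variation. You can report it as a slightly conservative estimate, or divide by 0.95 for an approximate correction. The permutation test remains valid, with only a small loss of power.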